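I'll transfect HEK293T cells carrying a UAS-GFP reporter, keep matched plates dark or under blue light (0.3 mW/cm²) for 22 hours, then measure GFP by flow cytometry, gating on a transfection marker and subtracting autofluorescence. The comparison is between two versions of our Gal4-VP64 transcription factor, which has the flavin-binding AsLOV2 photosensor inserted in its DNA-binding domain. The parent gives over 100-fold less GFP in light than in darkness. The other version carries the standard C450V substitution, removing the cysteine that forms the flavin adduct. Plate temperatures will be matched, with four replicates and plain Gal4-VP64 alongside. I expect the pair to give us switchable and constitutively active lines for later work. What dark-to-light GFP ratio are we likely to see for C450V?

C450V cannot form the cysteinyl adduct, so my first guess is a ratio near 1. That control makes good sense for brief illumination of purified protein in aerated buffer, where little competes with adduct formation. Here, though, the protein spends 22 hours illuminated in reducing cytoplasm, and it still binds flavin.

Does signalling need the bond itself? The adduct protonates flavin N5, which reorients the neighbouring glutamine and releases the Jα helix. Photoreduction to the neutral semiquinone also protonates N5, without that cysteine, using electrons from nearby aromatic residues or cellular reductants. So the mutant retains a route to the lit conformation.

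Perhaps the light is too weak for such an inefficient route. At 450 nm, 0.3 mW/cm² is about 7 × 10¹⁴ photons/cm²/s. With a flavin cross-section near 5 × 10⁻¹⁷ cm², I get one excitation every 30 seconds, or roughly 2,500 overall. Even a 1% yield would reduce the flavin in about an hour. Oxygen will reverse this, but a buried semiquinone can persist, and medium over respiring cells may be oxygen-poor. I can't dismiss the dose, especially when it suppresses the parent over 100-fold.

Heating is covered by matched temperatures, and plain Gal4-VP64 will expose general phototoxicity or GFP bleaching. Neither measure prevents real switching in the mutant.

The size of the effect depends on reduction and reoxidation rates I don't know. I expect weaker switching than in the parent, but losing 90% of activity would already give a tenfold ratio.

My expectation is therefore substantial light repression, with a dark-to-light ratio on the order of 10, plausibly from a few-fold to several tens, though labs have had mixed results on whether C450V keeps responding to light. I would run the comparison as planned, but treat C450V as probably still switchable and use plain Gal4-VP64 for the constitutive line.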